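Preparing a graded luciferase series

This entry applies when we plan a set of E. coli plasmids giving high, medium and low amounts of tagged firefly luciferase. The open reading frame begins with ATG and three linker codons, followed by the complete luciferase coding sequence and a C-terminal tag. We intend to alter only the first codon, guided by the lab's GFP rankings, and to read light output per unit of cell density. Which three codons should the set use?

The complete luciferase sequence brings its own ATG, which sits in frame at codon 5. It may keep the enzyme in production whatever we put at codon 1.

The GFP rankings would need checking even without it. In DH5α, start strengths relative to ATG vary among plasmid-borne GFP, RFP and lacZ. CAA is undetectable with GFP but stronger than GTG with lacZ, despite identical upstream parts. That lacZ has an ATG at codon 3, which is a plausible but unconfirmed explanation.

1. Annotate every in-frame ATG, GTG and TTG within about ten codons on both sides of the start. The linker and upstream DNA may hold further candidates.

2. Build versions with ATG, TTG, GTG, CAA and TAA at codon 1. ATG sets the scale, TTG and GTG test the canonical ratios, and CAA and the TAA stop reveal output where little would be expected.

3. Verify three clones of each by sequencing. A leftover parent or stray mutation could otherwise pass for a codon effect.

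4. Assay all clones at a single growth phase, so that culture age does not confound the comparison. Subtract the empty-vector background, correct for cell density, and divide by the ATG mean.

5. Examine TAA and CAA first. Considerable light from either raises the suspicion of a second start. In that case, the first thing to try is replacing the ATG at codon 5 and repeating the panel, since removing it does not ensure that the rankings will apply.

6. If the ratios follow the GFP rankings closely enough to separate three levels, shortlist from the rankings and assay each final construct. Agreement for five codons does not vouch for all the others.

7. If the ratios disagree or a level is missing, make codon 1 NNN and screen by luminescence, which requires no rankings. Sequence and retest the picks, then bank the three that give the required outputs.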